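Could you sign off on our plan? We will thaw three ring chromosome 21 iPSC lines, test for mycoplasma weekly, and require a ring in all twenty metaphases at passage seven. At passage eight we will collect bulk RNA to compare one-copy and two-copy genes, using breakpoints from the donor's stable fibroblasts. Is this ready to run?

Mycoplasma is the first thing most people would query in an expression study, and your weekly tests cover it.

However, your acceptance test scores a chromosome's shape in a few dividing cells, while the analysis needs its contents across the whole culture. These can diverge for rings, which probably break and reseal after their sister copies become entangled.

A line could pass with twenty rings out of twenty and show several new deletions one passage later. You would label those genes two-copy, and so underestimate the effect of dosage.

The plan needs one addition. Because iPSC rings can rearrange despite stable fibroblasts and perfect metaphase counts, measure each line's copy number at passage eight itself. Save DNA from the RNA harvest for a copy-number array with SNP probes. Convert log2 ratios L using C = 2 × 2^L, and assign one or two copies only where the value fits within calibrated noise. Keep the donor's breakpoints wherever this array confirms them, and where it disagrees with the spreads, take bulk dosage from the array.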